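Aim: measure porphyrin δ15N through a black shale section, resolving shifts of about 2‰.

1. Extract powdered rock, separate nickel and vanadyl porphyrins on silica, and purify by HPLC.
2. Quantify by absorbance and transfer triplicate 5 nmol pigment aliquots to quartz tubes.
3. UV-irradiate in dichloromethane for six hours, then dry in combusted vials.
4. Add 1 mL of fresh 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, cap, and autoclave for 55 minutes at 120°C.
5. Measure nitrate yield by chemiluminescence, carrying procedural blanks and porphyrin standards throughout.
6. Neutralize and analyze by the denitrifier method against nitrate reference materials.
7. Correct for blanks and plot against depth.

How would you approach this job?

Because the denitrifier method reads nitrate regardless of origin, I would start with the nitrogen budget. Each 5 nmol aliquot of porphyrin contains 20 nmol of nitrogen, which is enough for the measurement. Persulfate is the likeliest source of extra nitrogen. As a rough illustration, a 1 nmol blank lying 10‰ from the sample would shift the result by about 0.5‰ before correction. With recrystallized reagent, equal aliquots and procedural blanks, the remaining error should be well below 2‰.

Other nitrogen compounds from the shale could coelute with the pigments and imitate a stratigraphic trend, and blanks would miss them. However, you quantify pigment by absorbance and nitrate independently by chemiluminescence, so substantial contamination should appear as more than four nitrogens per porphyrin. Uncertain extinction coefficients limit that check, but a contaminant 10‰ away would need to supply roughly a fifth of the nitrogen to create a 2‰ shift. That is unlikely to survive HPLC and go unnoticed.

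Incomplete oxidation of these stable metal complexes could fractionate the nitrogen. The UV step helps break down the macrocycle into products that aqueous persulfate can attack, and the yields and porphyrin standards would expose poor conversion or losses on drying. Dichloromethane is removed before it can consume oxidant, and 50 µmol of persulfate is a vast excess over the pigment carbon. Its decomposition releases roughly 100 µmol of acid against 150 µmol of hydroxide, so the digest stays alkaline. Nickel and vanadium end up at only about 5 µM, which is unlikely to inhibit a dense denitrifier suspension after neutralization.

I would go ahead as planned. The plausible ways of creating or hiding a shift are either too small or would show in checks you already include, and I am fairly confident you can resolve 2‰ through the section.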